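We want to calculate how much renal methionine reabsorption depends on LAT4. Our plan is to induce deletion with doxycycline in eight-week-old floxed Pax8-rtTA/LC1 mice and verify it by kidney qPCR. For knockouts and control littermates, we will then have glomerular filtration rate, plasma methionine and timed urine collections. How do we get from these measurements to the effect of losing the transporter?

**Begin with what reaches the urine.** Filtered methionine equals filtration rate times plasma concentration, GFR × P. Excreted methionine equals urine concentration times flow, U × V. The fraction reabsorbed is therefore

R = 1 − (U × V)/(GFR × P).

The difference R(control) − R(knockout) describes the absence of LAT4 only if the protein is largely absent during collection.

**Ask what qPCR establishes.** It counts transcripts, whereas protein does the transporting. Two weeks after doxycycline starts, the mRNA has nearly vanished, yet cortex keeps around two thirds of its LAT4. A difference calculated then describes the loss of only about a third of the cortical transporter and may understate the effect you want.

**Choose the date accordingly.** Supply all mice with 2 mg/mL doxycycline in 2% sucrose water for ten days, changing it every two to three days. Dose again on days 28–30 and plan the collection for five weeks from the start, when cortical loss should be about 90%. How much the booster and the wait each contribute is unknown, so retain both.

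**Measure the quantity that the calculation assumes.** Medulla is depleted earlier, so including it would overstate loss in cortex. Dissect cortex from a few mice per genotype at the intended date, and divide each sample between RNA extraction and a membrane immunoblot. Let S be the LAT4 signal divided by the β-actin signal. The fraction remaining is S(knockout)/S(control), which gives

Protein loss = 1 − S(knockout)/S(control).

**Act on the two readings.** High mRNA with high protein calls for checking recombination and repeating induction. Low mRNA with persistent protein calls for another measurement two to three weeks later. When both are reduced by about 90%, run the clearance measurements and report R(control) − R(knockout) alongside the measured protein loss.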